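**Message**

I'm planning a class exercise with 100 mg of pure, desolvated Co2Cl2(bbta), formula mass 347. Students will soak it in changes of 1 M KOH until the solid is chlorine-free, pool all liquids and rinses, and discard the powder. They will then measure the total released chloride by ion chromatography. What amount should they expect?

**Reply**

A harsh reagent acting on a delicate structure always raises the possibility that some will be destroyed during conversion. Here KOH can generate significant Co(OH)2, probably by extracting the framework's cobalt. That doesn't happen in every lab's hands, so anyone keeping the powder should check it by diffraction. For adsorption work, I would use three room-temperature soaks in 1 M aqueous ammonia, each lasting a day, at 1 mL per mg.

The impurity misleads only when the answer depends on what the solid is, though. Your students measure the liquid, and each formula unit gives up two chlorides whether it exchanges cleanly or falls apart. With none left in the powder, expect about 0.58 mmol, or 20 mg, of chloride. Keep the KOH and run the exercise as written.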